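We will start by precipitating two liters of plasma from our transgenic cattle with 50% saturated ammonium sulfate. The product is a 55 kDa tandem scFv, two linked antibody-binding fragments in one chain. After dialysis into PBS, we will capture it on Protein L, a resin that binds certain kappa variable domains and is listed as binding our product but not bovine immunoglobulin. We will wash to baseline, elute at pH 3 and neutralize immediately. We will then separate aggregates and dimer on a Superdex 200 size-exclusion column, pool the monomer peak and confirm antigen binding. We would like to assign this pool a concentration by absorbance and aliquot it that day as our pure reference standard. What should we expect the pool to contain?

Two liters of bovine plasma hold roughly 40 grams of IgG and 70 grams of albumin, so even slight carryover could matter. Albumin, at 66 kDa, would barely separate from your product on Superdex 200. However, most of it stays soluble at 50% ammonium sulfate, and the remainder should largely wash through Protein L. With two steps working against it, I would expect only traces.

The acid elution could unfold or aggregate some scFv, but you neutralize immediately and then remove aggregates. A little dimer might re-form afterward, though that would still be product and would hardly change a same-day absorbance reading.

Bovine IgG is harder to dismiss. It precipitates with your product, so nearly all of it reaches the resin. A listing of no binding describes how the bulk behaves, whereas plasma antibodies are enormously diverse, and a minority of bovine light chains are kappa. If just one molecule in a thousand were retained, you would recover 40 milligrams, as much as your entire product if it were expressed at 20 milligrams per liter. Washing to baseline would not remove molecules that really bind.

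Size exclusion helps, since IgG at 150 kDa runs ahead of your monomer, near the dimer. Yet the peaks are close enough that a large IgG peak could tail into your pool, and you might mistake that peak for dimer. Your antigen test would still be positive, while absorbance would count the IgG as product, inflating the concentration assigned to your standard.

You should therefore expect active scFv monomer with a real risk of bovine IgG contamination. I think detectable carryover is more likely than not, although the amount depends on your expression level and column resolution. Pass the neutralized eluate through Protein G before size exclusion to remove IgG, and hold off assigning a concentration until a heavily loaded nonreducing gel, with a matching anti-bovine IgG blot, shows that the pool is clean.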